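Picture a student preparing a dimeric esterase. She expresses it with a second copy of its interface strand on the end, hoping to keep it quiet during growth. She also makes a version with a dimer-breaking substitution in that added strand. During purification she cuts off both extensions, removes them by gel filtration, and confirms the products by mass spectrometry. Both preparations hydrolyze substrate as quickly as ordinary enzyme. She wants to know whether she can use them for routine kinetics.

She can. When would we worry about that substituted strand? We would worry while it was attached, because a tether keeps even a weak binder crowded against the intact interface. It might then inhibit fully, and we would want a scrambled strand as our inert comparison.

But she removed the extensions before measuring anything. Nothing remains to cover the interface, and equal activity is just what we should expect. She should match enzyme concentrations, measure initial rates across a substrate series, and fit the kinetic constants as usual.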